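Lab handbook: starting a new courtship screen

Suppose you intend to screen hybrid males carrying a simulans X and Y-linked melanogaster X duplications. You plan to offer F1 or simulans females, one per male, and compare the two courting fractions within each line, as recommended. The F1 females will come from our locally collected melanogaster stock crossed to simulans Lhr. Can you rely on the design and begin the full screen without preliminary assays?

The local melanogaster parent is the detail that matters. Carriers that reject melanogaster females are known sometimes to court F1 females from LHM × Lhr, but the source strain may contribute to that response. Run a check first.

1. Start with LHM × Lhr, and rear your local F1 beside it. This gives you a reference for the new cross.

2. Test duplication-free males and several carrier lines on the same days with both F1 types, both melanogaster parent strains and simulans. Including the parents separates strain effects from hybrid effects.

3. Keep melanogaster females if they are courted appreciably, since no substitute is then needed. If they and the F1 females are all ignored, add lines, because your sample may contain no shifted one.

4. Require males with a complete melanogaster X to favor the F1 over simulans, and duplication-free males to favor simulans. This shows that the target reflects the species difference.

5. Keep your within-line analysis, because generally low carrier courtship can mimic a shift against controls.

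6. Launch the screen with an F1 that passes step 4 and draws some courtship while its melanogaster parent strain draws almost none.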